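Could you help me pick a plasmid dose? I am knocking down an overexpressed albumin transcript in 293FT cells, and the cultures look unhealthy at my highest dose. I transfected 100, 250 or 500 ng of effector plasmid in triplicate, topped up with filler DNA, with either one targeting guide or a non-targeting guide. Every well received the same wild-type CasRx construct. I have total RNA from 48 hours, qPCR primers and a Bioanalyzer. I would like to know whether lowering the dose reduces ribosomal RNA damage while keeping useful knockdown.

Run the RNA you have on the Bioanalyzer and compare the cleavage products.

Such traces mislead when they are used to choose between Cas13d orthologs, which may prefer different bystander RNAs. DjCas13d can spare rRNA while disturbing hundreds of genes, so a comparison between enzymes needs guide-dependent loss of an untargeted reporter instead. All your wells contain CasRx, which does produce rRNA fragments. Its substrate preference is the same at every dose, and the trace measures the damage you are asking about.

1. Dilute all samples to the same concentration within the chip's range and denature them identically. Spread the conditions across chips so that dose is not confounded with the run.
2. Inspect the non-targeting samples first. They should have sharp 18S and 28S peaks. Broad smearing here suggests a handling or culture problem that you should resolve before going on.
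3. Overlay each targeting trace on its control at the same dose. Look for two extra peaks below 28S.
4. Integrate those peaks using the same boundaries throughout. Calculate the fragment fraction as fragment area divided by the sum of fragment area and intact 28S area, then subtract the mean fraction in the matching controls. Use these areas because the RNA integrity number can stay normal even when fragments are present.
5. Measure albumin knockdown by RT-qPCR against the non-targeting wells at each dose. Use equal amounts of DNase-treated RNA and check that your reference transcript holds steady.
6. Plot fragment fraction and knockdown against dose, showing all three replicates. Take the lowest dose that gives the knockdown you need, and check whether its drop in fragments exceeds the replicate scatter.

If it does, you can report that lowering the CasRx dose reduced rRNA cleavage. Keep the claim to rRNA, since that is what you measured.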